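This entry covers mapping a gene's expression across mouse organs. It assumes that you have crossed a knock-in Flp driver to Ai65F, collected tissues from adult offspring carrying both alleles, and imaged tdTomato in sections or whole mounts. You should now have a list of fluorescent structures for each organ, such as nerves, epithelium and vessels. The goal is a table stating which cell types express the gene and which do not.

1. Image Ai65F mice without Flp for every organ in the table. The reporter has its own promoter and can make tdTomato without a driver in vessels of the trachea, bladder and gut. This signal recurs between animals and stains with anti-DsRed, so neither replication nor antibody staining exposes it. Clean lung cannot clear another organ. Match reporter copy number, staining and exposure where possible.

2. Compare genotypes one cell type at a time, because a Flp-dependent nerve can lie beside a vessel that needs no Flp. Pending controls, record visceral vessels as probable background. The evidence for this pattern is qualitative, comes from one laboratory and has no established mechanism, so investigate the signal as driver-dependent if your matched controls are clean.

3. Remove shared labeling from the map and state that it also occurred without Flp. Those cells might still express the gene, but showing that takes an independent assay such as in situ hybridization.

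4. Consider developmental expression only for Flp-dependent labeling, since both lineage history and leak can produce fluorescence without adult transcript.

5. Test labeled and unlabeled cells in each tissue for transcripts or agonist responses. Predictive value is double-positive cells divided by all labeled cells. Sensitivity is double-positive cells divided by all assay-positive cells. One cross can report well in one tissue and miss most expressing cells in another, so do not enter "absent" where sensitivity is low or unknown.

6. Where labeling is sparse, repeat any functional assay in intact tissue to exclude culture artifacts, and try a second reporter. Equally sparse labeling points to the driver, which may make too little Flp in weakly expressing cells. A homozygous driver might help, but this remedy is untested.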